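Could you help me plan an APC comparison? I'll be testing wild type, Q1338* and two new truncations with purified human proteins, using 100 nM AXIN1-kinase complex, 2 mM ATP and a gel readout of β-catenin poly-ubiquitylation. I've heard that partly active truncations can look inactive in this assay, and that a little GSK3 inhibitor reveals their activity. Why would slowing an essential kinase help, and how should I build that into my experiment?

Partial GSK3 inhibition lowers ubiquitylation more when APC is missing than when it is present, so the ratio between the two grows. Without inhibitor, wild type gives only a moderate gain at 15 to 60 minutes, and partial gains are hard to distinguish from none.

APC is known to speed β-catenin phosphorylation. The probable reason for the narrow gap is that uninhibited kinases already modify so much substrate that extra speed adds little product. The drug might also make the reaction more reliant on APC, in which case the size of the enlarged effect could be specific to it. Your pilot can help you examine this.

1. Titrate CHIR-99021, with a vehicle control, against wild type and no APC. The reference setting is 5 µM for 30 minutes at 25°C, with 5 mM ATP, 150 nM AXIN1-kinase complex, 1 µM β-catenin, 200 nM APC and 100 nM neddylated SCF-βTrCP. You need your own titration because your ATP and kinase levels differ. The drug competes with ATP, so include several lower doses.

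2. Withdraw samples at roughly 2, 5, 15 and 30 minutes. Determine the fraction of each lane's β-catenin that is poly-ubiquitylated, then take the ratio of wild type to no APC.

3. Plot that ratio against no-APC conversion. If the vehicle ratio begins high and falls as substrate is consumed, a ceiling is likely, and early sampling may be all you need. If only inhibitor lifts the ratio at matched conversion, more than substrate exhaustion is involved.

4. Select a dose and time that separate the references widely while leaving product measurable. At the reference setting, expect around sixfold stimulation from wild type and about half that from Q1338*.

5. Prepare a negative control without the AXIN1-kinase complex, since the inhibited reaction still proceeds.

If an early vehicle sample gives a wide gap, compare your truncations there. Otherwise, add the selected dose to every compared reaction and judge the new truncations against the equally inhibited no-APC control.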